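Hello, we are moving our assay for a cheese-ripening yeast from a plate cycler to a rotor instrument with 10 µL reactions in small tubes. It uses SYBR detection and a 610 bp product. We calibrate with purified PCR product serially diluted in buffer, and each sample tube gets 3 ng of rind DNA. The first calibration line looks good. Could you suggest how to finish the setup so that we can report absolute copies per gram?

Add 0.5 µL of 1 ng/µL non-target DNA per reaction to your shared master mix, giving 0.05 ng/µL in every tube. On a rotor too, DNA-poor calibrators can amplify long products less efficiently than rind extracts, exaggerating counts despite a good calibration line.

Evidence is limited and mixes differ, so run tubes with and without the addition. Estimate each raw curve's baseline in LinRegPCR, then fit log10 fluorescence against cycle across four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1). Proceed when calibrators and samples agree within the 70–110% range.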